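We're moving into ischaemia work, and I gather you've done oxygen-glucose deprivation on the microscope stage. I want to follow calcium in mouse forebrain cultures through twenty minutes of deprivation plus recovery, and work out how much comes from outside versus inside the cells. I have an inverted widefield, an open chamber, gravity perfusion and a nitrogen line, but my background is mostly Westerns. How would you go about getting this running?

I'd use Fura-2 if you have 340/380 nm excitation, since ratios tolerate swelling. Otherwise, try Cal-520. Load DIV 12–16 cultures with 2 µM for 30 minutes, then wash for 20. If responses saturate, switch to Fura-FF.

Your main difficulty will be oxygen returning to the open bath. Replace glucose with equimolar sucrose in bicarbonate saline and bubble with 95% nitrogen/5% CO2 for at least 30 minutes (with pure nitrogen, use HEPES). Run 2 ml/min through short, gas-tight tubing, avoiding silicone, and flow nitrogen under a loose lid. Borrow an oxygen probe and aim below 10 mmHg. If that's unreachable, azide plus 2-deoxyglucose offers a chemical substitute.

Hold the bath at 35–37°C with an inline heater, because cooling protects neurons. Image every 10 seconds through five minutes of baseline, deprivation and 30 minutes of recovery. Run a sham first to check focus and phototoxicity.

Once responses are reproducible, compare separate coverslips in normal saline, calcium-free saline with 0.5 mM EGTA, after ER depletion with 1 µM thapsigargin, and with both treatments. Any remainder suggests mitochondria. Expect influx to dominate, although the components interact and won't sum neatly. Measure cell bodies, neurites and the whole field separately, since cell bodies alone may miss NMDA receptor influx in dendrites and overstate the share from stores. Remove calcium only just before deprivation to preserve stores, and keep it out during early recovery, since restoring it causes its own rise. Repeat across at least three dissections.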